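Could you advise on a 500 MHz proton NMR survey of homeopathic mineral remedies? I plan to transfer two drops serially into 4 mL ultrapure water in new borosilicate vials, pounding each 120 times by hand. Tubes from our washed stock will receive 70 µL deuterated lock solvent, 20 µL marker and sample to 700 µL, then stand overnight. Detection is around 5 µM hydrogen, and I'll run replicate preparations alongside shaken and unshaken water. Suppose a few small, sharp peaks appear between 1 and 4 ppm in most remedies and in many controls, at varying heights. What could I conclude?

Proton NMR responds to hydrogen in any dissolved compound, whatever its origin. Simple mineral salts give no sharp peaks between 1 and 4 ppm, so yours would indicate small organic molecules.

Handling and washed tubes can easily supply enough. Your 5 µM hydrogen limit corresponds to under 2 µM of a methyl compound, roughly 100 ng per tube. Likely candidates are lactate from skin near 1.33 ppm, acetate near 1.92, acetone near 2.22 and methanol near 3.35. Ethanol or lactose from the starting remedy could also persist in early dilutions, but should fall about fortyfold per step and would not explain the controls. Contaminated lock solvent or marker would give fairly constant heights, so varying heights point more towards tubes and handling.

With entirely inert remedies, you would expect just this scatter across samples and controls. I would conclude that the peaks are trace contamination and give no evidence of a remedy-specific signature. Even a modest excess in remedies could reflect their extra transfers. To locate the source, use gloves, compare new with washed tubes, take plain water through the identical dilution and pounding series, and confirm assignments by spiking.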